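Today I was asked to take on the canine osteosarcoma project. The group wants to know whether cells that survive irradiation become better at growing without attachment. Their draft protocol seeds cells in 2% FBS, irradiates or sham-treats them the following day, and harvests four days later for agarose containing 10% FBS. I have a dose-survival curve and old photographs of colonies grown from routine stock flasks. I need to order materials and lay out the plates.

I should run sham and irradiated cells at both 2% and 10% FBS. If material is short, I still need the 2% pair plus a 10% sham. The old photographs tell me only what stock cultures can do. Five days in low serum could leave my shams nearly unable to form colonies, whatever serum I put in the gel, and any growth after irradiation would then look newly acquired. Using only a 10% sham could instead mask a real response.

I will assign serum at seeding and keep attachment and recovery times identical within pairs, since even a spell in full serum might move the baseline.

First comes a pilot of unirradiated cells from both precultures, which will also guide density and imaging. The suppression is known only qualitatively from one human line, and I cannot assume that dog cells share it. If the two precultures behave alike, I can use just the matched pair.

At harvest, I will collect every group the same way into 10% FBS and count each three times. I will keep the big, granular cells, because poor growth on plastic does not rule out good growth in agar. Unless the pilot suggests another density, triplicate wells of a 96-well plate will each get 5,000 viable cells in 100 µL of 0.35% low-melting agarose, on 50 µL of 1% agarose. Both layers will contain 10% FBS.

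Between days 10 and 20, I will look at the 10% shams first. Colonies there, with few from viable 2% shams, would mean a working assay and a suppressed baseline. If both are empty, I will check viability, the gel, and whether our stock is still competent.

Finally, I will divide colonies by viable cells plated and subtract sham from irradiated efficiency at each serum level, avoiding ratios with tiny denominators. An increase at both levels would support a broader gain. Beating only the 2% sham could mean that an existing ability was preserved or restored.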